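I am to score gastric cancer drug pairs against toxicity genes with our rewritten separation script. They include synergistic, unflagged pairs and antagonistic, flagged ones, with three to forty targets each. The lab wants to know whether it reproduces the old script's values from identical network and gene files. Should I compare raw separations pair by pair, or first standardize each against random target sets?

Those uneven lists give me pause, because a score that responds to size can make a group look special for the wrong reason. Synergistic, unflagged pairs tend to fall closer to both disease and toxicity genes, perhaps owing to more numerous or central targets. If I were estimating risk, I'd use propagation and enrichment, and still distrust the cardiac and neural results.

But that distortion matters when different pairs are compared and the gap is given a biological meaning. I am comparing each pair with itself on identical inputs. Whatever its targets contribute should appear equally in both outputs, so it cannot explain a disagreement. Random standardization would only add sampling noise.

I'll take the first route: run both scripts, subtract the raw values for every pair and gene set, and trace any difference beyond rounding error.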